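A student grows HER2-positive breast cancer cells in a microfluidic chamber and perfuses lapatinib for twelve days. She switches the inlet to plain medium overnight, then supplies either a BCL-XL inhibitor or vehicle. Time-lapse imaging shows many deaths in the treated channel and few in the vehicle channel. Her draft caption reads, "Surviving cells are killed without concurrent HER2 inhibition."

**1. Which measurement does her caption most need?**

She must measure phosphorylated and total HER2 in matched chambers at dosing and readout, because changing the perfusate does not guarantee that the kinase restarts. With r as phospho/total, recovery equals (r_washout − r_on-drug)/(r_parental − r_on-drug), using continuously treated and never-treated chambers as references. Phospho-AKT is insufficient because other receptors can drive it.

**2. Why not just flush for two weeks?**

The cells might lose their tolerance meanwhile. Little is established about recovery in such a device, so she should sample days 0, 1, 3, 7 and 15. At the earliest recovery, she should recheck lapatinib tolerance and apply the BCL-XL inhibitor with and without lapatinib. Parental, continuously treated and freshly flushed chambers provide comparisons, each counted from time zero.

**3. What may she conclude?**

Death without lapatinib, with HER2 verified active, supports her caption. If sensitivity disappears along with tolerance, she cannot tell which mattered. For now, she can report killing after overnight perfusion with inhibitor-free medium, noting that HER2 may have remained suppressed.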